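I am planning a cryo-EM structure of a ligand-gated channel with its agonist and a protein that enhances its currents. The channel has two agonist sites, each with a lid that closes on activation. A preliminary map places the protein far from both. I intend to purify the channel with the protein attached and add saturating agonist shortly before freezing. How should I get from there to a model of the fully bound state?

A map records whatever had bound by the moment of freezing, which can depend on what arrived first. Your protein favors the agonist-bound shape, so it may shut the lid of a subunit it touches while that pocket is still empty. Saturating agonist could then fail to enter, however distant the footprint.

1. Change the order. Preincubate with agonist, then add the protein, recording both times. Keep your original recipe as a matched sample.
2. List all contacted subunits, however slight the contact. Predict that pockets whose lids they carry may be empty in the protein-first sample.
3. Refine without symmetry. Contour on strong agonist density at an uncontacted site, then inspect the contacted site at that level, checking that side chains are equally clear.
4. Measure lid closure separately, since a closed lid does not prove occupancy.
5. Compare samples. A vacancy only with protein first supports blocked entry. A vacancy in both suggests competition, negative cooperativity or poor resolution.

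Evidence for this effect is limited, so let that comparison decide for your channel.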